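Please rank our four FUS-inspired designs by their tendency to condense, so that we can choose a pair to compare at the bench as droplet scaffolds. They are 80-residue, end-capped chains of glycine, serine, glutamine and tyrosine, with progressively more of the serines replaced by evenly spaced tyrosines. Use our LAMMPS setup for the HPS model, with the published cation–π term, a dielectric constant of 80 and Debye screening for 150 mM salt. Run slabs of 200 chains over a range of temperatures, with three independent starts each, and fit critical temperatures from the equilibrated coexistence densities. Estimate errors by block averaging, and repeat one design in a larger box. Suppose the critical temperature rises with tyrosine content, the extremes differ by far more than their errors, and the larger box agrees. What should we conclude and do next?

A critical temperature that rises with tyrosine is what I should expect from this model. HPS gives tyrosine a stickier, larger bead than serine, so each replacement strengthens attraction almost by construction. The runs tell me how far apart the designs lie under those assumptions, but they are not independent evidence that tyrosine drives condensation.

Could another setting be producing the trend? These chains have no arginine or lysine and their ends are capped, so the cation–π term has nothing to act on. With no charges, the dielectric constant and Debye screening are idle as well. They do no harm, but I cannot credit the result to cation–π contacts or claim to have predicted behavior specific to 150 mM salt. Tyrosine's extra mass changes the dynamics without changing equilibrium coexistence. Its stickiness could slow equilibration, though equilibrated densities from three starts make that an unlikely source of a large gap. The larger box argues against a serious size artifact, even if it checks only one design.

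In real chains, tyrosine also lowers solubility and, alongside glutamine, may encourage gels or fibrils that a model without directional hydrogen bonds cannot represent. There is thus some risk that the richest design hardens, although even spacing should help it stay liquid. The poorest might not condense at accessible concentrations, which would still be an informative contrast. More simulation with this model would settle neither point, and both will emerge in the comparison already intended. I am fairly confident of the direction of the ranking, and much less so of the absolute temperatures.

I would report the designs in order of tyrosine content, leaving neighbors unresolved wherever their errors overlap, and run nothing further. The lowest- and highest-tyrosine designs should go to the bench, where comparing their saturation concentrations and droplet fusion in the same buffer will show how they serve as scaffolds.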